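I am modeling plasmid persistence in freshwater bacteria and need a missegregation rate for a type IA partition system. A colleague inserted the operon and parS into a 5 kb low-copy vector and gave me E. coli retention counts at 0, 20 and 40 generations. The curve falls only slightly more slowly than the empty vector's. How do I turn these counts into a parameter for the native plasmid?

Such counts arise from everything that affects plasmid inheritance, including replication, partition and host growth. On a tiny vector, ParB can spread from parS and silence replication or marker genes. Fitting this curve could therefore assign a high error rate to an efficient partition system.

Ask for a rebuilt construct before fitting. The full operon and parS should sit between two symmetric, high-affinity lac operators, with all backbone functions outside. Above all, the plasmid needs lacIq, since host levels of LacI cannot be trusted to block ParB. Extra repressor can turn near-background retention into retention by most cells.

Request empty and cassette vectors, each with and without lacIq, grown in triplicate without selection or lac inducers. Calculate the plasmid-bearing fraction on nonselective plates at the same time points, and obtain qPCR copy numbers. Stabilization only with lacIq suggests that your original curve was confounded, although evidence for the mechanism remains indirect and sparse.

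Then fit the lacIq pair, treating the result as an apparent loss rate for that vector and host.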